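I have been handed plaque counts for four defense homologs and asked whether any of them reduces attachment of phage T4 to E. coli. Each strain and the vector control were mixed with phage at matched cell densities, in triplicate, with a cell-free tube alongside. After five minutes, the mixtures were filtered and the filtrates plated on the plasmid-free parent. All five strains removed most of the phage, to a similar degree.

Could similar counts be hiding something? That happens on defended lawns, where infections can yield fewer progeny and still make plaques. If I were ranking protection, I would measure multiplication in broth.

But these lawns lack the defense, and five minutes is too short for T4 to release progeny. Each plaque simply represents a particle that stayed unbound. I will calculate the adsorbed fraction as usual, 1 − (filtrate titer / cell-free titer), and compare strains with their uncertainties. If they agree, I will report no detectable change in attachment.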